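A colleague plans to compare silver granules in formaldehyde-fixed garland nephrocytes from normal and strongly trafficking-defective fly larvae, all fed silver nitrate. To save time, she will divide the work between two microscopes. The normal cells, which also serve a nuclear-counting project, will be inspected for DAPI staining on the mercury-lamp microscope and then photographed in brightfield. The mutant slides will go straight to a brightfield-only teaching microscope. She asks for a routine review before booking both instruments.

The main weakness is that only the normal cells will receive UV. Silver inclusions in fixed larval garland cells can be simply yellowish, and seconds of UV appear to brown them, possibly for good. Inspecting nuclei could therefore darken one genotype while the other stays untreated. Any mutant inclusions might be overlooked, exaggerating the defect. Matching the two cameras would not remove that imbalance.

I recommend the following changes.

1. Count nuclei on separate preparations, and do all the silver imaging on the mercury-lamp microscope.
2. Rear both genotypes from the egg on minimal medium, made with 20 g yeast in 35 ml of 1.5% agar and containing 0.005% AgNO3. Rear normal controls on the same medium without silver.
3. Dissect garland cells from wandering third-instar larvae in PBS. Fix for 30 minutes at room temperature in 4% formaldehyde in PBS.
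4. Check the setup on spare normal cells from both diets, photographing them before UV and after totals of 10 and 20 seconds. The browning can be assigned to silver only if the silver-free cells form no brown granules. Should the inclusions be dark already and unaffected by UV, ordinary brightfield is sufficient.
5. Locate the experimental cells using transmitted light alone.
6. Illuminate each sample for a timed 10 seconds with the 100 W mercury lamp through the DAPI set (Zeiss 49), using the same optics. This is the essential correction, and it applies equally to mutants, silver-free controls and cells with nothing visible inside.
7. Photograph in brightfield with one set of camera settings. Several planes taken with a 40x/0.75 objective can be merged by focus stacking.

Ten seconds is a working exposure, though not a demonstrated optimum. It leaves wild-type cells with plain brown granules and a severe mutant such as vps8 with almost none. She should compare the genotypes at that level, without translating shade into amounts of silver, and cancel the teaching microscope booking.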